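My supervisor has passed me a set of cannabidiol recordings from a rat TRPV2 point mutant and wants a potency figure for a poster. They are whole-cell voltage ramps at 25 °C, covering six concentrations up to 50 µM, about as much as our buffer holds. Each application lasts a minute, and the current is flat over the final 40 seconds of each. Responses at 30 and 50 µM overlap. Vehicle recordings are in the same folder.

I should fit these room-temperature recordings as they stand, using an ordinary Hill curve.

A poorly soluble cannabinoid on rat TRPV2 does make me check the timing. If the responses were feeble and still growing when the solution changed, I would be underestimating their final size. I would then want new recordings, with one agonist-free heat ramp to around 60 °C and all dosing at 42 °C, since priming by itself can leave the approach to steady state too slow. But these traces sit still for the last two thirds of every application. I already have steady currents, and heating would only change the conditions that my number describes.

I will therefore average the last ten sweeps at each concentration, subtract the predrug current, and look through the vehicle files for drift. Then I will fit I = Imax/[1 + (EC50/c)^h] against concentration c, leaving the slope h free and keeping negative and positive voltages separate. The overlap at 30 and 50 µM anchors the maximum. The poster will give this mutant's EC50 at 25 °C, with its spread across cells.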